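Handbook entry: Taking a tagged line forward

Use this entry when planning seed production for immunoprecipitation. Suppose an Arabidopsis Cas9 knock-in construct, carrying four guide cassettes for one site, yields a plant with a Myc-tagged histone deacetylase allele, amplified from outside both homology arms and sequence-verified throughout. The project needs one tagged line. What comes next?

1. Ask whether you need further events. At ROS1, where one guide is efficient, three or four cassettes reduce precise yield severalfold despite abundant junction positives. Labs differ on this, so projects needing more events should check one cassette against three by full-length PCR.
2. File the sequence record. Your one required allele is already verified, and the concern is only how often such alleles arise, so rebuilding gains nothing.
3. Self the plant, because recovered precise alleles are inherited normally. Select homozygous offspring and bulk their seed.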